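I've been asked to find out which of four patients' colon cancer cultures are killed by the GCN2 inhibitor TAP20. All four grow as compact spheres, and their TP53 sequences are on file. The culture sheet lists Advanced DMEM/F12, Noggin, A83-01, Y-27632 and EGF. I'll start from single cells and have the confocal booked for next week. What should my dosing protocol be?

My first thought is that such rich medium leaves GCN2 nothing to do, but these spheres are compact, so their centres can be hungry anyway. Reading the sheet again, I see that I'd be asking whether cells die while supplying something chosen to keep them alive. A negative under those conditions could describe the medium as much as the tumour.

The something is Y-27632. It can wipe out the core killing caused by GCN2 inhibition, for reasons nobody has established, and I could end up listing four resistant patients wrongly. Results elsewhere are mixed, so I need to see the comparison myself.

I'll allow three days for spheres to form, wash out the Y-27632, and give each patient's spheres vehicle or 5 µM TAP20, with and without Y-27632 added back. No washout time is established, so I'll record mine. Provided withdrawal alone leaves the spheres intact, I'll measure core and rim death at 72 hours against the matching vehicle.

I'll include a responsive TP53 wild-type control and expect that mutants may not respond. If a culture stays negative, my next test is whether TAP20 blocks starvation-induced ATF4. Glutamine restriction can't settle it, given the conflicting reports of killing and protection.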